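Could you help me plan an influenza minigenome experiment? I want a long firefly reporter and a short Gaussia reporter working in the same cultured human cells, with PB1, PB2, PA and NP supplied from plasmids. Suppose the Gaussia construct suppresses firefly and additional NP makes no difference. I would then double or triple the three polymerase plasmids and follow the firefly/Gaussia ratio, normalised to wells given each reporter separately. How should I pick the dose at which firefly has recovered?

The usual approach is to add polymerase and take the best ratio, but that rewards a loss of signal. In HEK 293T cells with reporters carrying WSN NP untranslated regions, extra polymerase without NP moves the normalised ratio towards balance while lowering raw expression, especially of firefly. Treat that as possible in other setups too.

Titrate PB1, PB2, PA and NP upwards together, equalising total DNA with filler. Compare the raw signals with baseline, and pick the dose that gives the highest raw firefly in wells containing both reporters.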